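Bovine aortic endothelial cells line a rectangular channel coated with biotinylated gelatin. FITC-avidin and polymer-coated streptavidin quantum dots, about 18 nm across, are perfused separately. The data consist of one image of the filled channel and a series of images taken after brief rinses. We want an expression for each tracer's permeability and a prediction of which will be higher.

Consider a segment of volume V and wall area A holding tracer at concentration C. If each unit of tracer gives signal k, the filled lumen reads I₀ = kCV.

An unsaturated coating captures whatever crosses, keeping the free concentration beneath the cells near zero. Captured signal therefore grows as dI/dt = kPAC. Dividing eliminates k and C:

P = (dI/dt)(V/A)/I₀.

For width a and height b, V/A = ab/[2(a+b)].

Parallel fluxes add, so P = P(junctions) + P(cell bodies). Junctional sieving limits only the first term, which is why size cannot rank tracers that take different routes. Avidin uses the narrow junctions, whereas these dots appear to cross cell bodies, which offer far more surface. Predict higher baseline permeability for the dots, perhaps fourfold, although that factor rests on limited evidence and may differ in bovine cells.

Check the route by looking for diffuse dot deposits within cell outlines. The derivation also assumes that all retained signal lies on the substrate, so call the dot value apparent until cell removal confirms this.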